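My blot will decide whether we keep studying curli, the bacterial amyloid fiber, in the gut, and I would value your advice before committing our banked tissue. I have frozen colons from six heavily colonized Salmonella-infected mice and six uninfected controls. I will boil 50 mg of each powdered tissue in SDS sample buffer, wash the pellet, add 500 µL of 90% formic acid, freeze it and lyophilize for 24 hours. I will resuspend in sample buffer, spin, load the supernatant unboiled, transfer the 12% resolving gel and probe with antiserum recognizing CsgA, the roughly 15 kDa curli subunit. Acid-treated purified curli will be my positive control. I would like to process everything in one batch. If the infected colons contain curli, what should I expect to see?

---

A band near 15 kDa requires CsgA to survive the washes, leave the fiber and enter the gel. Would boiling in SDS lose it? Curli resists that treatment, so it should stay in the pellet while most host protein, including antibody chains that could confuse the blot, washes away. Would formic acid destroy recognition? It can formylate proteins, but cold exposure limits this, antiserum usually recognizes several epitopes, and the acid-treated control would reveal serious damage.

What else does the SDS step leave behind? It concentrates insoluble tissue matrix and gut debris around the fibers, which Salmonella can also enmesh in cellulose. Acid reaches purified curli easily, but one exposure followed by freezing may only partly dissociate embedded fibers. Lyophilization then concentrates any released subunits as it removes the solvent keeping them apart, allowing some to reassociate. The purified control could therefore work beautifully while the tissue extraction fails.

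Where would incompletely dissociated curli go? The spin that clears debris would also remove the largest pieces. Smaller aggregates would lodge in the wells or stacking gel, which is discarded when only the resolving gel is transferred. Since curli is probably a tiny fraction of the 50 mg, the remaining monomer could fall below detection. All six infected samples would share that loss, making an extraction failure look like a consistent biological negative.

So even if curli is present, I see a serious risk of a faint or absent 15 kDa band, with much of the CsgA in the pellet or wells, beside a strong positive control. I cannot say that this will happen, but I am confident that a blank blot would not justify ending the project. Before committing the bank, pilot a little infected tissue alongside control tissue spiked with intact curli, comparing one round of acid and lyophilization with three. Also transfer the stacking gel with its wells, since infection-specific signal there that shifts to monomer with further acid treatment would point to curli.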